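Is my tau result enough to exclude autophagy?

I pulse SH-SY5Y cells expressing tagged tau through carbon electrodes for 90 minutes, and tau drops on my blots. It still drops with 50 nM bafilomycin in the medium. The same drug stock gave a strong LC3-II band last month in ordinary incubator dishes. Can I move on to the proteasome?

Electrical stimulation can remove most of the LC3-II that bafilomycin builds up, so last month's dishes cannot vouch for your pulsed ones. The evidence comes from one laboratory, so check your tau cells directly.

Run sham with vehicle, sham with drug, and pulses with drug. Leave bafilomycin in and lyse everything the moment pulsing stops, before LC3-II can recover. Normalized to a loading control, LC3-II should rise with the drug and stay high with pulses. If it sinks toward vehicle, you haven't demonstrated a block, and autophagy remains a candidate.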